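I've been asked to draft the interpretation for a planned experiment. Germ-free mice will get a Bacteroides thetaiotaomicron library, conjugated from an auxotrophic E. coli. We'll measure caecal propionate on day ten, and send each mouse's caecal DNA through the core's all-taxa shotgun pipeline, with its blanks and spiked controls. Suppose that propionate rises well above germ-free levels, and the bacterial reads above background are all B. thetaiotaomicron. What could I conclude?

I'd be crediting one species with the effect of a preparation that once held two. Starving out a helper can leave stragglers, and a vacant gut gives them room to expand. A donor carried along like that could alter metabolites while recipient-specific qPCR looked perfectly normal.

For that to mislead me, though, the donor has to go unseen. Our identification doesn't depend on primers for the expected species. Shotgun reads sample whatever DNA is there, so an established E. coli population would show up, and in the supposed result it doesn't, in any mouse.

The ordinary reading therefore holds. I'd report monocolonisation, quoting the pipeline's detection limit, and conclude that colonisation with the B. thetaiotaomicron library raises caecal propionate. I don't need another experiment to write that.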